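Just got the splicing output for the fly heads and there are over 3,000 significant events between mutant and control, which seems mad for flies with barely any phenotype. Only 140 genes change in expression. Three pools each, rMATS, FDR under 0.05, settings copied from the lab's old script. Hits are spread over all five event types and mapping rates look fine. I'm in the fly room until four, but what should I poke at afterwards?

Filter on effect size and coverage first. rMATS's default test calls tiny differences significant, so 3,000 events on FDR alone isn't unusual. In the JC files, require an absolute IncLevelDifference of at least 0.1 and 20 or so junction reads in every pool, then count genes, since complex fly loci produce many overlapping events.

If the list is still huge, I'd check these in order:

- Genetic background can give real splicing differences unrelated to your mutation. Ask whether the stocks were backcrossed, and see whether hits cluster around the mutant locus. A second allele or rescue is the best test.
- One odd pool, or a mismatch in sex, age or collection time, can drive hits. Run a PCA on PSI values, and check Sxl splicing, roX1 and the yolk protein genes for sex imbalance.
- The old script may not suit these libraries. Check --readLength, --libType, the GTF and the sample lists, and add --variable-read-length if reads were trimmed. Setting --cstat 0.05 tests for changes above five percentage points.

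The quickest way to separate noise from a real group difference is to rerun with genotypes mixed across the groups. A similar count points to noise or batch.

If the hits collapse on mixing, check the top ten in IGV for reads on every junction of both forms, pooling genotypes, since an all-tissue GTF can add events involving isoforms that heads don't make. If they look good, try RT-PCR on fresh heads. Splicing can change widely with little effect on expression or phenotype.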